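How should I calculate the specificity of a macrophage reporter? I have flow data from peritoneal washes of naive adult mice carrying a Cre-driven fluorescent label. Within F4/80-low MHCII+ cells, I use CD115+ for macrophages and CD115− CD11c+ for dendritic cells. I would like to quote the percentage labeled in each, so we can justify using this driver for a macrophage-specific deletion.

Fix the denominators first. Cells positive for both CD115 and CD11c are partly monocyte-derived macrophages and partly apparent dendritic cells. Your gates would count labeled dendritic cells in that subset as on-target, making the driver look more specific than it is.

Repeat the stain with intracellular RELMα, since CD64 and CD206 will not settle this. Do the surface step cold, then fix and permeabilize, checking that your reporter survives. Draw the RELMα gate from an identically treated fluorescence-minus-one tube.

Your macrophage denominator becomes CD115+ CD11c− cells plus RELMα+ double positives. Your dendritic denominator becomes CD115− CD11c+ cells plus RELMα− double positives. Move any Ly6C+ cells out of that last group, as they probably come from monocytes. Then divide labeled cells by total cells for each lineage in each mouse.

Show labeling in the RELMα− double positives separately too. Their dendritic identity rests on limited, population-level evidence from resting mice, so if they are heavily labeled, test their Flt3L dependence before making a specificity claim.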